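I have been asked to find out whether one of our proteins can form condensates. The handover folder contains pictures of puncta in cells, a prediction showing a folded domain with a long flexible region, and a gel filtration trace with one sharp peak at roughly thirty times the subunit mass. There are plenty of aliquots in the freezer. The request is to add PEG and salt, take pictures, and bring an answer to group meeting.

That peak at thirty subunits is what matters, because it suggests that the protein is already assembled. Its flexible region may be folded against its neighbors, so PEG could simply push whole particles into aggregates. I would then report a negative without ever having tested free subunits. I need to disassemble it before crowding and keep it disassembled throughout.

First I will titrate urea, following size by light scattering and structure by circular dichroism. Some helicity may go as the particles separate, but the core has to survive. I want the lowest concentration that does the job, since urea also weakens condensation. If the core unfolds first, or if assembly itself drives condensation, this route is unsuitable.

Suppose I need 3 M. The protein goes into urea first, and the PEG solution must carry urea too, or dilution could allow reassembly. With the premix making up a fraction f of the volume, the other solution needs (final urea − f × premix urea)/(1 − f). So I can mix 64 µM protein in 4 M urea with an equal volume of 2 M urea, 200 mM NaCl and 20% PEG 8000, both in 20 mM HEPES at pH 7.6.

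Beside that I will run protein in buffer, in urea alone, and in PEG with salt. At room temperature, I will read turbidity at 350 nm after five minutes and take differential interference contrast images after fifteen. The images decide, since oligomers and aggregates scatter too.

I should also ask for a mutant that cannot assemble. If it makes droplets without urea, denaturation is an unlikely explanation, and I can use it to map protein and salt concentrations. Fluidity needs its own fusion or photobleaching test. Even if everything works, I can claim only a capacity to condense, which leaves the nature of the cellular puncta open.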